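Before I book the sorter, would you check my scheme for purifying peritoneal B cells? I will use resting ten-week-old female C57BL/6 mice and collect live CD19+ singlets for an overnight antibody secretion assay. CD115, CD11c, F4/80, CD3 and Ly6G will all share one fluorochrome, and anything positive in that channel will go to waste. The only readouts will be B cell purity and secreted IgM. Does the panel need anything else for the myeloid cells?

Your panel is fine for this job. CD115 and CD11c cause trouble when someone counts F4/80-low MHCII+ macrophages or dendritic cells, because cells with both markers include monocyte-derived macrophages alongside probable dendritic cells. That work needs an intracellular RELMα stain to divide them.

In your sort, those cells go to waste whichever lineage they belong to, so identifying them would change nothing. The fixation involved would also kill the B cells you want to culture. Keep the shared exclusion channel, collect the live CD19+ cells that are negative in it, and run your usual purity check.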